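A cell biologist naturally assumes that if cells tolerate the highest dose of a plant extract, they will tolerate the rest. However, an ethanolic extract can leave intestinal cells apparently intact at that dose while weaker doses make them leak. One possibility is that its harmful components drop out of solution when concentrated.

A protein engineer may likewise try to brighten a split fluorescent label by repeating the short piece that recruits the remainder. With mNeonGreen3A, unmodified repeats add little light, probably because they adhere to each other. Both workers are relying on quantity from a substance that mixes poorly with water.

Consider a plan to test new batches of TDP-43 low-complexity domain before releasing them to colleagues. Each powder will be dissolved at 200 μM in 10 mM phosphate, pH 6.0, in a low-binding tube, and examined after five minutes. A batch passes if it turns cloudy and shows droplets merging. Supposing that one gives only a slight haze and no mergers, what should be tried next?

A weak response at one high loading is ambiguous, because materials that cohere can underperform through excess as well as scarcity. The 200 μM sample is the counterpart of the top extract dose, and adding powder would resemble adding repeats. Following that course could condemn a sound batch. The engineer can redesign a troublesome tag, but a batch test must leave the protein as it is and change the conditions.

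The next step is dilution. In this buffer, surplus protein gives smaller droplets that fail to fuse, and at 200 μM it gives reduced turbidity too. Slight haze is therefore no evidence that the sample has only just reached saturation. The cause is unproven, and the working figures derive from a single construct.

Add an equal volume of the same buffer and observe for several minutes. A stalled sample should become cloudier, with more and larger droplets, although these may still only stick. Then test at about 40 μM, within the narrow range for fusion, and judge all batches there at equal age and final pH.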